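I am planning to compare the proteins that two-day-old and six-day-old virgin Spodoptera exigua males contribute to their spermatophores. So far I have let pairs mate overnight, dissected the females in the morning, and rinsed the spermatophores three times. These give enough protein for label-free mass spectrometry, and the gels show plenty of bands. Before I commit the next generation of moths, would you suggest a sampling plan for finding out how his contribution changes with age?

Change the collection first. By morning, your specimens have spent unequal hours in females, gaining her proteins and losing his. Rinsing cannot reliably undo the first or restore the second.

Watch virgin pairs during the dark period, ease them apart five minutes after coupling, and put each male alone in a clean pot. He will go on to make a complete spermatophore, which you can take with clean forceps.

Pilot this at both ages, since completion time and success rate are unknown. Note when growth stops, compare bulb, neck and filling with freshly dissected natural specimens, and exclude anything partial or damaged.

Snap-freeze with the same brief delay in both groups, extract with protease inhibitors, and permit semi-tryptic identifications. Cleavage happens even outside the female, implicating his own enzymes, so uneven handling could resemble an age effect.

Include virgin male accessory glands at each age, virgin tracts of both sexes, and spermatophores dissected immediately after mating. You need these checks because support rests on a single protein, and brief coupling may leave female traces.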